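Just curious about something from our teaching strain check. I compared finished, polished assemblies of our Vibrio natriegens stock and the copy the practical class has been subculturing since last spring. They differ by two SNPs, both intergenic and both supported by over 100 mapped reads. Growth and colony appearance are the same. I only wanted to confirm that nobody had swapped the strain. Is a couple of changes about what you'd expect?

Yes, two SNPs is about what you'd expect after months of subculturing, especially if the class picks single colonies, which can fix chance mutations. A different strain would typically differ at thousands of sites, so there's no sign of a swap and you can carry on using it. To keep changes from accumulating, start each term from the frozen stock.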